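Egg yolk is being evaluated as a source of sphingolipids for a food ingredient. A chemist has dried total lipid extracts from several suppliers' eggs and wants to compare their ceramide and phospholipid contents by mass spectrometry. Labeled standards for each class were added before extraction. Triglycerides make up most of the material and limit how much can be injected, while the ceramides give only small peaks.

Shaking an extract with hexane and methanol divides each lipid into amounts H and M. The methanol signal therefore scales with f = M/(M + H).

Phospholipids have M well above H, so a little water hardly changes f. Ceramides occupy both layers, and water tips them toward hexane without an evident chain-length pattern. At a 2:1 hexane-to-methanol ratio, f falls from its anhydrous value by roughly a quarter at 2% water and by over half at 5%. Triglycerides are already mostly excluded at 2%, so conventional 95% methanol sacrifices ceramide for little benefit.

It follows that the chemist should start with 2 mL of hexane and 1 mL of methanol containing 2% water per small dried aliquot. After vortexing and centrifuging, the lower phase is dried and redissolved for measurement against the standards.

These proportions are not established for anything as fatty as yolk. The chemist should determine f in triplicate at 0%, 2% and 5% water, correcting both layers for dilution and response, and use the smallest addition that controls triglyceride.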